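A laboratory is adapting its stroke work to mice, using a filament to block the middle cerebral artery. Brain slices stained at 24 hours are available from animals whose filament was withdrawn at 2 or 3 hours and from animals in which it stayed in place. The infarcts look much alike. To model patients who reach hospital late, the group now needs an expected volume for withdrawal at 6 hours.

Copying the permanent value could badly underestimate this infarct. An early plateau means reflow no longer rescues tissue, but later reflow may still add damage. In spontaneously hypertensive rats with a snare ligature, expect 24-hour volumes near the permanent value after release at 2 to 4 hours, yet about 1.5 times that after release at 6. Evidence is limited and laboratories disagree, so measure the ratio in your mice. Pilot 6-hour withdrawal beside permanent occlusion, confirm reflow, and compare swelling-corrected volumes 24 hours after onset.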